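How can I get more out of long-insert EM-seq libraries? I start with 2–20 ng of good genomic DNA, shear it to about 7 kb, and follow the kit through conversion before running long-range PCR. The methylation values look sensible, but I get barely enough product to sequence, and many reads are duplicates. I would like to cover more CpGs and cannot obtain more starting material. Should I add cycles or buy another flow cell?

Neither will restore molecules that were lost before amplification. For your next preparation, change the denaturation that precedes APOBEC.

The usual treatment is 20% formamide at 85 °C. Heat probably breaks some strands, and a 7 kb insert offers far more places to break than a short one. Only strands that remain continuous from adapter to adapter amplify, so you end up reading the same survivors repeatedly.

Use about 67% formamide at 80 °C instead. Melting temperature drops roughly 0.6 °C per percentage point of formamide, so the increase easily covers the five degrees you give up.

1. Take your adapter-ligated DNA through TET2/BGT protection and bead cleanup, then elute in just 6.6 µL. If you have already eluted in more, concentrate the entire eluate, because taking a portion discards unique molecules.
2. Mix in 13.4 µL formamide to reach 20 µL.
3. Hold at 80 °C for 10 minutes and move the tube straight to ice.
4. Add the deamination reagents to that tube, bringing it to 100 µL, and incubate as usual. Do not clean up first. APOBEC works in the resulting 13.4% formamide.
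5. Purify the deaminated DNA and amplify with a long-range polymerase that accepts uracil, such as KOD One.
6. Deplete short products with 0.82–0.9 volumes of ProNex beads.

Expect more library and a read N50 near 5 kb. Judge complexity by duplicates and CpG coverage after downsampling to equal depth, since a better library can give slightly less raw output. Check an unmethylated spike-in too, because cytosines that escape deamination read as methylated.

The supporting evidence is narrow, and these settings may not be optimal. If your kit has a different enzyme formulation or a smaller reaction, first run both conditions on one divided sample with identical cycle numbers. This will not repair degraded DNA, and it has no demonstrated benefit for short reads.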